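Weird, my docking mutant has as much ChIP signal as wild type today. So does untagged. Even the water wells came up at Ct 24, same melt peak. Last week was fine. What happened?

Your qPCR is almost certainly contaminated, most likely with product from an earlier run. Water at Ct 24 with the same melt peak means plenty of real template, enough to swamp the ChIP signal and make every strain look alike. Primer dimers would usually melt lower. Today's plate tells you nothing about the mutant, but the ChIP DNA may well be fine.

Since the water wells never went through the ChIP, suspect the water or working primer dilutions first, then the master mix, then the pipettes. A plasmid carrying the locus could do it too. If other primer pairs have clean blanks, start with this pair's tubes.

The quickest fix is to discard the open water, working primers and mix. Wipe the bench, racks and pipettes with fresh 10% bleach followed by water, and use filter tips. Run just a few blanks and an input dilution before spending more sample. If the blanks still come up, reorder the primers and set up on another bench with borrowed pipettes. Failing that, move to a neighbouring amplicon that doesn't overlap the old one.

Once blanks are negative or above about Ct 35, rerun today's samples alongside one from last week. If only today's untagged stays high, the samples are probably contaminated too, so repeat the ChIP with fresh buffers. Keep finished plates sealed and away from your setup area.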